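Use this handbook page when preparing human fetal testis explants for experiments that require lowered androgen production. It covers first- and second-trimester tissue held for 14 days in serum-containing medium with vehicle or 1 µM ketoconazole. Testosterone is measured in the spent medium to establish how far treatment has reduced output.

Most people start by adding hCG everywhere to support Leydig cells, but this can obscure the inhibition.

1. Omit hCG and LH from the base medium, because stimulation may overcome a partial block.
2. Give one separate arm 1 IU/mL hCG to verify responsiveness.
3. Pool each fragment's 48-hour collections for 14 days, because even second-trimester basal output then reveals inhibition against same-fetus controls.
4. Test vehicle and drug with and without hCG before adopting it more widely, because laboratories report conflicting outcomes.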